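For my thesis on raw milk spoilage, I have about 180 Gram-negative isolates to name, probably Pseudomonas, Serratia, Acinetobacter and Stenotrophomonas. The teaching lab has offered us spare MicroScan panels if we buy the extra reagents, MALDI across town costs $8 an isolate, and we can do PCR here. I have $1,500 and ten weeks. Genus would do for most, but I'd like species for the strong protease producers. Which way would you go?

I'd screen for protease first, use 16S sequencing for genus, and add a second gene for the strong producers. MALDI on everything would take $1,440 and still leave many Pseudomonas fluorescens group isolates unresolved. Skip MicroScan, since its clinical database and 35°C incubation suit milk psychrotrophs poorly.

- In weeks 1 and 2, freeze pure stocks and spot isolates on skim milk agar. Rank clearing after two to three days at 25°C and ten days at 7°C, since cold activity matters most for spoilage.

- In weeks 3 to 5, amplify boiled lysates with 27F and 1492R (30 cycles, annealing at 55°C) and order one read each. At roughly $5 to $6 including PCR, that is $900 to $1,080. Ask for 96-well pricing, as your collection fits on two plates.

- In weeks 6 to 8, spend about $300 on the best 25 or so producers, using rpoD for Pseudomonas, rpoB for Acinetobacter, and gyrB for Serratia and Stenotrophomonas. Compare against type strains, because many GenBank names are unreliable.

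That leaves two weeks and a little money for repeats. Get the sequencing quote first, though. If the total approaches $8 an isolate, group duplicates by BOX-PCR, send one or two per pattern for MALDI, and use the savings for the second gene.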